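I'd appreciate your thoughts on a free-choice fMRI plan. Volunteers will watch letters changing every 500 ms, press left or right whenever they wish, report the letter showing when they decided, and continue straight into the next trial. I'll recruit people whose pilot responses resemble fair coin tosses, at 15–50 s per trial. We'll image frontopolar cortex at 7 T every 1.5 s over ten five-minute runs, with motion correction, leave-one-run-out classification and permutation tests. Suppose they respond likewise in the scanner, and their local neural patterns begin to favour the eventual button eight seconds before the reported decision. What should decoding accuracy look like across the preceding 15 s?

You should see accuracy near 50% early in the window, followed by a rise above chance in the last several seconds before the reported decision. The BOLD response begins a second or two after neural activity and peaks roughly five seconds after it. A neural bias starting at −8 s should therefore begin to appear around −6 s and be clearer by −4 to −2 s, with your 1.5 s sampling blurring the onset. The gain will probably be modest, perhaps to 55–60% as a rough guess, depending on how strong the patterns are.

The thing that could undermine this is the previous trial. With no rest period, the early part of your window will sometimes overlap the haemodynamic response to the last press, especially on 15 s trials. That residue may well carry information about which button was pressed. But your classifier is scored on the upcoming button, so the residue only helps if one choice predicts the next, as it would in someone who tends to alternate or repeat. You are selecting people whose choices resemble fair coin tosses, and we are supposing that they stay that way in the scanner. A previous left press is then equally common before left and right choices, so its residue adds noise to both classes without separating them. Accidental imbalances in the training runs will not carry over systematically to the held-out run, and the permutation tests account for chance fluctuations.

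So the straightforward prediction holds. Expect chance performance from −15 s to about −7 s, then a gradual climb that becomes detectable a few seconds before the reported decision, reflecting information about the upcoming choice.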